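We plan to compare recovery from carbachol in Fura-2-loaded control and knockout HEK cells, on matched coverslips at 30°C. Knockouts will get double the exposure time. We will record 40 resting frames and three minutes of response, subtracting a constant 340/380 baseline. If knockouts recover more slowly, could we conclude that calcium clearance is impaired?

Not on that alone: you are dividing signals that may weaken unequally, and division cancels only proportional losses. In one mass spectrometric chlorine assay, phosphorus depletes the reference ions more than the chlorine signal, so normalising overestimates chlorine.

Your two wavelengths can likewise fade at different rates, and extra light may enlarge the mismatch in knockouts. Upward drift would imitate slow clearance, while downward drift would mask it.

Match the exposures, and remove the drift that the ratio leaves behind. For each coverslip, fit a rising or falling exponential, D(t), to the resting frames alone. Omit the ending, when calcium often remains elevated. Extrapolate, multiply the ratios by D(0)/D(t), then subtract baselines and fit recovery. Check that nonresponders stay flat before interpreting any remaining difference.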